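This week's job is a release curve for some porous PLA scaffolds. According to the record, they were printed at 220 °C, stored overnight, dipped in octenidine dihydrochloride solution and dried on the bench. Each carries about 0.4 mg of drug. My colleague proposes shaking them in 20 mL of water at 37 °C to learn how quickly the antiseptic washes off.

I would worry about water if the drug had passed through the printer, since that heat can leave octenidine poorly soluble and make surfactant necessary. Here it went onto cold, finished scaffolds, so it remains the ordinary soluble salt. Water will do. A threefold sink margin requires just 3 × 0.4/20 = 0.06 mg/mL, which is easily met. I will sample frequently at first, replace what I remove, and read at 280 nm against standards and undipped-scaffold blanks. Then I will add back the withdrawn drug and divide by the load.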